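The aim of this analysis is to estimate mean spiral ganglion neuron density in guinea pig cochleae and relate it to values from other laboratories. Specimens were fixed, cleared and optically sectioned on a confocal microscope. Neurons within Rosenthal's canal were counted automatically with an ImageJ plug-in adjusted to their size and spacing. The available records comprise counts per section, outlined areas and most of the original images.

Counts of this kind commonly come from ITCN, which marks intensity peaks as cells, and the number it accepts depends on which of two versions was installed. The UC Santa Barbara version has an adjustable threshold. The one distributed through the official ImageJ website is reportedly fixed at 0.0 and exceeds manual counts by roughly two thirds. Matching size and spacing therefore does not make datasets comparable.

We will first establish the plug-in, source and threshold for our data and every external dataset. An ITCN copy without a threshold field will be taken to run at 0.0. Affected images will be reanalysed in the Santa Barbara version at 0.1. Where images are unavailable, whole-cochlea means obtained at 0.0, and only those, will be multiplied by 0.63.

Support for that figure is narrow, and it may not transfer to other stains or optics. We will replace it where possible with the ratio of blind manual to automated totals on identical areas from all turns. Densities (10,000 × count / area in µm²) will be published with their source, threshold and correction.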